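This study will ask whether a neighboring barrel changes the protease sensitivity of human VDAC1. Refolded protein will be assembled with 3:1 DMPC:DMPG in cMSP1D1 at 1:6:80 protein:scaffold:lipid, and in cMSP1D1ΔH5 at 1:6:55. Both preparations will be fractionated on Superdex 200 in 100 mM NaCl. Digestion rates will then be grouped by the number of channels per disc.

The use of two different scaffolds means that fractions eluting together cannot be assumed to share a copy number. The cMSP1D1ΔH5 disc peak holds mostly one channel per particle, yet appears at roughly the volume of two-channel cMSP1D1 discs. Within the cMSP1D1 run, one-channel discs precede two-channel discs. Grouping by volume would therefore put digestion rates in the wrong categories.

Samples will be assigned as follows.

1. Each disc peak will be collected separately, omitting overlapping fractions and early aggregates.
2. After removal of empty discs, each pool will be run on SDS-PAGE beside known amounts of VDAC1 and its scaffold. Twice the VDAC1:scaffold molar ratio will give a provisional mean copy number.
3. Barrels will be counted in cryo-EM maps of each pool at about 7 Å.

The cMSP1D1ΔH5 pool will be reported on its own, because about two thirds of its particles are expected to be undersized and without visible lipid. The primary comparison will use the earlier cMSP1D1 peak for lone channels and the later one for pairs.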